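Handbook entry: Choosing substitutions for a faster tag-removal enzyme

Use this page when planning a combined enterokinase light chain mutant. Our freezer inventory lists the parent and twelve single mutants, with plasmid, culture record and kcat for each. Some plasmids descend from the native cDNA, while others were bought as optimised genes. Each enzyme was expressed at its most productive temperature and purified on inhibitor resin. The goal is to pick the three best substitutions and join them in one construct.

Rebuild the ranking under one set of production conditions before combining anything.

1. Place every substitution in the same parent gene, because synonymous coding differences can alter apparent kcat severalfold despite inhibitor purification.
2. Express everything at whichever temperature gives the parent higher specific activity, since temperature also affects apparent kcat. Evidence is limited, so test both 30 and 37 °C.
3. Grow larger volumes of weak producers, as adjusting their conditions would spoil the comparison.
4. Combine only substitutions whose advantage exceeds the scatter between independent preparations. Inventory leaders may merely have folded better.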